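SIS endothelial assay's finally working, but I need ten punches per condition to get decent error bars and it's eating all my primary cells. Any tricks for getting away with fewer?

Try seeding every punch on the same face, if you aren't already. SIS has a dense luminal side and a looser abluminal side, and mixing them can inflate your scatter. Notch sheets asymmetrically, compare three punches per face, and keep the better one. Then:

1. If it's pig jejunum, look for smooth and wrinkled regions lying side by side, and punch only the smooth. Endothelial viability can be much lower on wrinkled tissue, so mixing them adds scatter.
2. Spread neighboring punches across conditions, avoiding vessel holes, and analyze them as matched sets.
3. Go smaller. A 4 mm punch needs a quarter of the cells of an 8 mm one, and a cloning ring prevents runoff.
4. If your readout allows, follow each punch with resazurin, normalized to day 1. Read in fresh wells to exclude cells on the plastic.

Cutting the SD by a third gives five punches the precision of ten. Use a cell line for the pilot to spare your primaries.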